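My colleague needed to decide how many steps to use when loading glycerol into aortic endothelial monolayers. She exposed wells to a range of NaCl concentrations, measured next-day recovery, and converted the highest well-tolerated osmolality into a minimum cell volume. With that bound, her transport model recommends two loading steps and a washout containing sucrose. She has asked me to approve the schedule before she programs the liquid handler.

I would hold the schedule until its volume bound has been checked, since the step count depends on it. Apparent shrinkage tolerance varies with the solute. Sucrose can be harsher on endothelial monolayers than nominally equivalent NaCl, so a bound from salt may be too permissive for her washout. This is not seen in every lab, and she should test her own cultures.

She should prepare both solutes in the same buffered saline, from 500 to 4000 mOsm/kg in steps of 500, and verify them by osmometry. After a baseline resazurin reading, both series get 15 minutes of exposure, a return to isotonic buffer, 24 hours of culture and a second reading. Yield is each well's final-to-initial ratio divided by that of identically washed isotonic controls.

The model should receive a bound that both curves support. If both stay high through 1500 mOsm/kg, for example, she could use 300/1500, or 20% of osmotically active volume. She should then recompute the steps and test the complete schedule. Swelling and glycerol toxicity need separate limits.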